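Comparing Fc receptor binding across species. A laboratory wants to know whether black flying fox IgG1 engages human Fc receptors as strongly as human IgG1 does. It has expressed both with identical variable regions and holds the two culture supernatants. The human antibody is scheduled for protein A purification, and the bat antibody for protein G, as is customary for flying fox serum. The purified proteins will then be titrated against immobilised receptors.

Purify both antibodies on protein A, using separate columns and identical buffers. Otherwise species is confounded with processing, because protein G typically needs harsher elution, around pH 2.7 rather than 3.0. The serum custom does not require this split. Serum may mix subclasses, so resin for a recombinant antibody should follow its own subclass and Fc contact residues, and black flying fox IgG1 can be purified on either. Equal yield is not established, so check the flow-through for heavy chain. Neutralise promptly and confirm by size exclusion that both preparations are monomeric before comparing receptor binding.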